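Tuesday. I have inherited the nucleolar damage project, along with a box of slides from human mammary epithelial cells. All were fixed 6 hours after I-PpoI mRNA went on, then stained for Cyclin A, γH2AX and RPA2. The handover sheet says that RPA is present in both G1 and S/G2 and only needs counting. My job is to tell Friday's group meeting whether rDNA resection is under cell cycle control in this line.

These foci built up while the enzyme was free to recut whatever the cells repaired, so I am looking at hours of ongoing damage. I would expect RPA mainly in S/G2 up to hour 2, with G1 following from around hour 4. If so, these slides postdate the clearest difference, and careful counting won't recover it. On Friday I can claim only that both groups can accumulate RPA by 6 hours.

What I really need is a 2-hour coverslip. I'll surround it with 0, 1, 4 and 6 hours, because those timings come from very few lines and mine could differ. My comparison will use the earliest sample with convincing, similar γH2AX in both groups and real RPA in S/G2.

Dead nuclease will give me the cutoff. I'll include foci within nucleoli and along their borders, then plot RPA-positive damaged cells over all damaged cells for each group. I also want MRE11 inhibition and phospho-Ser4/Ser8 RPA2 staining to confirm resection.

Any late G1 rise gets its own sentence. I suspect persistent breaks, but my curves won't exclude G1 simply being slow.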